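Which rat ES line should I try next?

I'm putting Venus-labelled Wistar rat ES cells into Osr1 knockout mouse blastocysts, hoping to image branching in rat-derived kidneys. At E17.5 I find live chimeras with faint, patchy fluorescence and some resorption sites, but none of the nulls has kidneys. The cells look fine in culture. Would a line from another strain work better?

Most people would swap lines first, but your dissection date could hide success with any line. Kidneys need roughly 30–40% rat cells in the tail, and those embryos apparently don't last beyond E14.5. By E17.5 you're seeing weakly chimeric survivors.

Open the next litters at E13.5, measure tail Venus by flow cytometry, and plot kidney number against it in genotyped nulls. The cutoff is loosely established, so locate yours from that plot. Without nulls in that range, a negative settles nothing. For later branching, culture the rudiments on filters for five to seven days.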